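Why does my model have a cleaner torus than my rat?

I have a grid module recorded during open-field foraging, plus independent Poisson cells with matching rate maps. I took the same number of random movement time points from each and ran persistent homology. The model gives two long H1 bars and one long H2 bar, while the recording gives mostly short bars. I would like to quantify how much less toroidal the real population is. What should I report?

Best answer: Recorded grid cells show their torus in the most active population vectors and largely lose it in random ones, while plain Poisson cells do the opposite. High activity probably marks reliable oscillation peaks in the rat, but chance excess spikes in the model. Your sampling may therefore have picked the winner.

Analyze both datasets twice, using the 15,000 most active movement vectors and 15,000 random ones. Do likewise for a control simulation whose rates are all multiplied by one rectified sum of cosines, averaging one, at your spike spectra's peak frequencies. It should behave like the recording.

Keep the processing identical, and score H1 and H2 by one minus the normalized bottleneck distance to an idealized torus barcode, calibrated against shuffles. Repeat over about 20 simulations and draws.

Report all six combinations as your main result, including any reversed ranking. The evidence for the reversal's size and cause is limited, so measure it in your own data. Short bars under random sampling alone cannot show that your rat lacks a torus.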